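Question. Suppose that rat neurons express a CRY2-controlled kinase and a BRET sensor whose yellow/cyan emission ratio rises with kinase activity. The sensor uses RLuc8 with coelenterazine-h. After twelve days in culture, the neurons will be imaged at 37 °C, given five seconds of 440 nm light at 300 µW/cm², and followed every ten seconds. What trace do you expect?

Model answer. The stimulus falls on the reaction that generates the signal, as well as on its target. Any treatment that alters such a reaction will seem to alter the process being reported. In bacteria, for example, oxidants can make a promoter look weakly induced, probably because they damage its reporter enzyme or hinder its production.

Here the exposed reporter is the luciferase. In HeLa cells, seconds of light near 440 nm reversibly suppress RLuc8/coelenterazine-h emission for up to about two minutes, lowering cyan and raising the ratio. I would suspect the same in neurons, and expect an early rise even if the kinase does nothing. Signaling would then seem faster and stronger than it is.

I would instead give one 100 ms pulse of narrow-band 490 nm light, starting near 55 µW/cm², which can still activate CRY2. I would confirm recruitment with a red tag, and give the same pulse, with substrate, to neurons expressing only the sensor. Their ratio should stay flat.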